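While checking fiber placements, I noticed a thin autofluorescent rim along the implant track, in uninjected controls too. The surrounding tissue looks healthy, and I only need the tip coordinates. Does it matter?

No, it doesn't matter for locating the tip. A thin autofluorescent rim is normal around an implant, usually from the mild glial response and traces of old blood. Its presence in uninjected controls shows that it isn't viral expression, and with healthy tissue around it, there is nothing to fix or quench.

The rim is actually handy because it outlines the track. Follow it through neighboring sections and take the center of the track's flat end, where it reaches deepest, as the tip. A single section can make the placement look too shallow if your cutting plane is tilted relative to the fiber. Match that section to the atlas using nearby landmarks, since fixation shrinks the tissue, then record the coordinates and carry on.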